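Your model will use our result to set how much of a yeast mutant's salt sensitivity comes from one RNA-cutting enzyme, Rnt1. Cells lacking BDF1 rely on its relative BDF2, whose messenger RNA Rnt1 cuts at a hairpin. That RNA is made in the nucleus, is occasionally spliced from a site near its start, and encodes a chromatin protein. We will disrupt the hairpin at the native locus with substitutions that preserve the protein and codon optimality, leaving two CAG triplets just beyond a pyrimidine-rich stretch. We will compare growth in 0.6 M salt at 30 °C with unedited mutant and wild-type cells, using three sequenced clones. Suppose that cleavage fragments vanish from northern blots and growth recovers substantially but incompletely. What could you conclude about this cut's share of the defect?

Losing the fragments while gaining growth would be good evidence that this hairpin matters. Turning the recovery into a share requires that the edit stop cleavage without otherwise changing how much Bdf2 is made.

Altered protein function is not a concern, since the protein is unchanged, and preserving codon optimality makes a large change in translation or codon-dependent decay unlikely. Three sequenced clones also make a stray mutation an improbable explanation. They would, however, all share any side effect of the substitutions themselves.

Those substitutions are also read by the spliceosome. A pyrimidine-rich stretch followed by CAG resembles the end of an intron, and this RNA already has a working donor site upstream. Budding yeast also needs a suitable branch point shortly before the acceptor, so the triplets alone may do nothing. But imperfect branch points can be used, and opening a hairpin can expose sites that pairing previously concealed. If your edit makes a usable acceptor, splicing from the existing donor would remove a large part of the coding region, giving an RNA that is degraded or cannot make functional Bdf2.

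Some transcripts saved from Rnt1 would then be lost by a route that your edit had strengthened. Cleavage fragments would still vanish, and growth would recover only partly, exactly as you describe. The same result would appear if the edit were clean and the remaining sensitivity came from other consequences of losing BDF1. Neither growth nor the missing fragments can separate those explanations.

I would conclude with reasonable confidence that the cut contributes substantially, but would treat the recovered fraction as a probable minimum rather than fix it in the model. New splicing is a plausible risk, not a certainty. Compare edited and unedited mutant cells in salt by RT-PCR from upstream of the donor to beyond the hairpin, sequencing any shorter products. If new junctions appear, remake the edit without those acceptors and use that strain's recovery for the estimate.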